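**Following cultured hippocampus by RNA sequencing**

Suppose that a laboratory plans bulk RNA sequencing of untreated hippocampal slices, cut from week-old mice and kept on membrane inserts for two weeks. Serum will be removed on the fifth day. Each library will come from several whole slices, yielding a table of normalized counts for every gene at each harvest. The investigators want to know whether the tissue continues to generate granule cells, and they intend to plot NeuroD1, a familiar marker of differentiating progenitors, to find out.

A marker that identifies a cell under the microscope need not track that cell's abundance in homogenized tissue. In these cultures, NeuroD1 mRNA measured by qPCR changes little over two weeks, yet the birth of granule cells declines by about nine-tenths in the first. Sequencing samples the same RNA and should be expected to hide the same loss.

The explanation is uncertain. Granule cells that mature in culture may fail to silence NeuroD1. Alternatively, mature neurons may normally contain enough of it to obscure the progenitors, in which case bulk data from fresh hippocampus could also deceive.

The better guide is doublecortin (DCX), with Hes5 as an optional companion.

1. Collect slices immediately after cutting. This day 0 sample is essential, as much of the decline takes place within three days.
2. Harvest replicate pools of four to six slices near days 3, 7 and 15.
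3. Divide each gene's normalized abundance by its day 0 mean. By qPCR against ribosomal protein S12, DCX and Hes5 fall to about half by day 3 and to a quarter later.
4. Interpret only the direction, since both transcripts understate the fall in cell production.
5. Include fresh tissue of matching ages before ascribing the change to culture, as maturation may account for some of it.

This pattern has not been established for library-wide normalization, so it should be checked. Measure all three transcripts on days 0 and 7. From each of those days, give separate sister slices 10 μM BrdU for 48 hours, culture them for 14 more days, and count BrdU/Prox1 double-positive cells per dentate area. If the counts clearly change, adopt a transcript that changes with them. If none follows, or the counts stay flat, continue counting. The comparison can expose a misleading marker but cannot explain it.

Drugs can make DCX disagree with other readouts of immature cells. Plot DCX against day 0 for the untreated series, and count newborn cells whenever a treatment is to be judged.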